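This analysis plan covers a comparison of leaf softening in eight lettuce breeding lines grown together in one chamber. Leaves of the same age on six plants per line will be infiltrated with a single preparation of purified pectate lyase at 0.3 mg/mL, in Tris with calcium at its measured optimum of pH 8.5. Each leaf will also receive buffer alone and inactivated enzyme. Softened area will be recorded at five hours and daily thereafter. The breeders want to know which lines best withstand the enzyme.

A hasty tally of all visible damage would mistake buffer injury or dry necrosis for maceration. The outcome will therefore be softened area as a fraction of infiltrated area, minus the corresponding value for buffer on the same leaf.

Using one buffer throughout can also mislead when several enzymes are ranked, because its pH may suit some and suppress others. That calls for matching a buffer to each enzyme. Here the things being ranked are plants, and all receive the identical enzyme at its optimum. There are no competing optima to accommodate, so the common buffer is retained and a conventional comparison applies.

The primary time point will be 24 hours, with the plant as the unit of replication. Lines will be compared by one-way analysis of variance and Tukey intervals, or by a rank-based test if the residuals are unsuitable. Inactivated-enzyme patches will show whether softening requires catalysis. If most lines soften completely, the assay will be repeated at a lower dose. The report will order the lines by resistance to this enzyme as delivered at pH 8.5.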